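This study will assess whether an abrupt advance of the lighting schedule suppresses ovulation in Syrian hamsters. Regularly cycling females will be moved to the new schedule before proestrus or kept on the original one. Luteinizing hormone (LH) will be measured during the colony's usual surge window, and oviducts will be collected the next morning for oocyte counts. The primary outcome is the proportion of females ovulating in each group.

No female will be scored negative from the ampullae alone. If ovulation moves earlier, LH may be low during sampling and oocytes may already have passed downstream, which would make a timing shift look like suppression.

Both oviducts will be removed intact at a time when concurrent controls have cumulus-enclosed oocytes in swollen ampullae. Any oviduct with an unswollen or empty ampulla will be opened throughout its length, and oocyte count, location and tissue damage will be recorded.

Ampullary oocytes will denote approximately normal timing, and downstream oocytes will denote possible early ovulation. Both will count as ovulation in the primary analysis. A negative score will require two empty, completely examined oviducts and will not exclude later ovulation. Incomplete searches without oocytes will be reported as indeterminate.

Surges will be defined independently as LH exceeding the control proestrous morning mean plus three standard deviations, then tabulated against ovulation class.

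Because this interpretation of position rests on limited mouse evidence, downstream findings will prompt an earlier collection in additional hamsters.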